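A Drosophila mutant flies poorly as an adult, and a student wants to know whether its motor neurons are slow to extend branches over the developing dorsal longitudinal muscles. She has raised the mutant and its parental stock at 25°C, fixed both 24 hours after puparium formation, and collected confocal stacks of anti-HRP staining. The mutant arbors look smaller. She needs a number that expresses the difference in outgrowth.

A hasty report based on length can pass a failing junction as healthy. Whether that could happen here follows from how the image is formed.

Anti-HRP binds neuronal membrane, so a traced arbor has two components:

Total length = length bearing intact synapses + length without them.

In aging adults that fly poorly, the first term can fall while the second rises. The sum then holds steady or grows during synaptic decline, and one must score the fraction of boutons retaining Synapsin and dPak to see the loss.

These animals, however, were fixed one day into metamorphosis. Their branches are still extending, and mature adult junctions have yet to form. There is no age-related synapse loss for the sum to conceal, and the sum is exactly what the student is asking about. Ordinary tracing is right, and its steps follow from what else can alter that sum.

1. Length changes with developmental stage, so confirm that both stocks were timed from the white prepupa and have reached comparable stages.
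2. Length increases with the volume sampled, so use the same region of the same developing fiber, with equal field size and depth.
3. Branches run through several planes, so trace them in three dimensions, with genotypes hidden. Each short segment contributes √(Δx² + Δy² + Δz²), with all distances in µm. Add the segments to obtain the total.
4. Stacks from one pupa are not independent, so average them to give one value per animal.
5. Genetic background affects arbor size, so use the parental stock as the reference. The percentage deficit is 100 × (1 − mean mutant length / mean parental length).
6. The difference could go either way, so apply a two-sided test and report a confidence interval.

If the mutant arbors prove shorter, she can report reduced outgrowth at this stage.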